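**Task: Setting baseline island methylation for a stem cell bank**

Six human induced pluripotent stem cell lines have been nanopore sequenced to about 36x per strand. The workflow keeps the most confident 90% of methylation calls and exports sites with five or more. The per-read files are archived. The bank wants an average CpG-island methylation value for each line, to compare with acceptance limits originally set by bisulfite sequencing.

Count the island sites that filtering removed before you average anything. From the archived files, find those with at least five calls before filtering but fewer afterward, and divide by all island sites. Ample depth is no guarantee, because uncertain calls cluster at particular positions. Around a tenth may be gone, though this figure is poorly established across callers. The missing sites appear to be mostly unmethylated, so a good line could look overmethylated. Check their state in bisulfite data where available, and report the missing fraction beside each average before applying the limits.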